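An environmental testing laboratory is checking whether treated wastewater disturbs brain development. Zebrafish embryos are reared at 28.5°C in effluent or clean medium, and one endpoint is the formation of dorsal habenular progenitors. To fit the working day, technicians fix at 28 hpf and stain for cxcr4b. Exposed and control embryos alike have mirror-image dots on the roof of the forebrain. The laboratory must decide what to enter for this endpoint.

**Can the entry read "no effect"?**

No. At this age the dots are chiefly pineal projection neurons, which can survive an exposure that eliminates habenular progenitors. Even healthy embryos have little or no habenular signal yet, and what exists is on the left. Enter "epithalamic expression retained, probably pineal; habenular progenitor formation undetermined".

**How should the assay change?**

Above all, fix at about 36 hpf, matching developmental stage if the effluent slows growth. Virtually all clean-medium siblings must show habenular cxcr4b. Image fluorescent cxcr4b with HuC/D and a nuclear label in dorsal confocal sections, delimit the pineal by its anatomy, and assess each habenula beside it. Stain a second batch for brn3a at 48 hpf, omitting the tectum from the assessment.

**What would indicate harm to the progenitors?**

Both markers would be missing from the habenulae while retinal cxcr4b and tectal brn3a remained, showing that the staining worked. This supports an early defect, but does not reveal whether the cells were never specified, arrived late or died.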